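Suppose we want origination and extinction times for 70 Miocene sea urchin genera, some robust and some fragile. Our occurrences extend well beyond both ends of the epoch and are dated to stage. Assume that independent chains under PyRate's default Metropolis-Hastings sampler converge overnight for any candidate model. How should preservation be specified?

Edge effects are the familiar concern, but the occurrences outside the Miocene already limit them.

A subtler issue arises whenever a complex model is fitted by sampling: a chain confined to one region reports too little uncertainty. The differing skeletons suggest Gamma heterogeneity among lineages (-mG), an option that can leave individually stable replicates at very different preservation rates, probably through poor mixing. That failure, however, concerns large datasets under the Gibbs sampler. This small dataset converges under Metropolis-Hastings from independent starts, so there is no reason to sacrifice a realistic part of the model.

Proceed in the ordinary way. Choose the preservation model with -PPmodeltest, placing any shifts at stage boundaries, and add -mG. Make ten age-randomised replicates with one shared age per collection, run them until effective sample sizes exceed 200, and combine them after burn-in.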